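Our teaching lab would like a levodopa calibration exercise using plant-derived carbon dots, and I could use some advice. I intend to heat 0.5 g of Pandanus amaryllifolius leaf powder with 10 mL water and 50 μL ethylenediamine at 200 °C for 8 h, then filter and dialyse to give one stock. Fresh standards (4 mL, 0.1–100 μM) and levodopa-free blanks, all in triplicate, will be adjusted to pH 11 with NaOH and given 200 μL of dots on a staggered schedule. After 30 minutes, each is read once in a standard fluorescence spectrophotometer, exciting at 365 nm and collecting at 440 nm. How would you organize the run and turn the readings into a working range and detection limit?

If I imagine a misleading calibration with perfect blanks, my first suspect is levodopa's time in alkali. At pH 11 it oxidizes in air to quinones and coloured products, which probably cause much of the dimming through quenching and light absorption. Blanks cannot reveal that clock. Making everything alkaline together could add tens of minutes of uneven reaction, but fresh standards and staggering solve this, provided each tube's NaOH goes in just before its dots. Absorption may bend the upper curve without invalidating an empirical calibration.

Could ultraviolet bleaching masquerade as quenching? It would need to remove several percent of the signal during one brief reading, and do so unequally between standards and blanks. With ordinary lamp excitation, I consider that unlikely.

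I'd therefore run it as planned, keeping standards unalkalinized until their turn. At one-minute intervals, I'd adjust a tube to pH 11 using a pretested NaOH volume, immediately add dots, mix consistently and read 30 minutes later. I'd use 0.1, 0.3, 1, 3, 10, 20, 40, 70 and 100 μM in mixed order, with about ten blanks interspersed, split into manageable blocks.

I'd plot F₀/F − 1 against concentration, using the mean blank as F₀, and fit the region with no systematic curvature. With σ as the blanks' standard deviation on that scale, the detection limit is 3σ/slope. The working range runs from 10σ/slope to the highest standard that remains linear. I'd report both as concentrations in the original 4 mL, for this stock and timing.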